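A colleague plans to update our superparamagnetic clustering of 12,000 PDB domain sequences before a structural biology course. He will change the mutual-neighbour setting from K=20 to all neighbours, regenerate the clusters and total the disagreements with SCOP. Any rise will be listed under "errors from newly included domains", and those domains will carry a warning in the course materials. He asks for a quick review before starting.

The warning would mark the wrong domains. In this PDB rerun, most additional errors appear among domains already clustered, whereas roughly 90% of newcomers get the correct label. Any error breakdown should score shared, gained and lost domains separately.

For the update, begin at K=2 and lock the leaf clusters, those that melt without dividing into sizeable subclusters. Reduce each to its member with the lowest total distance to the others, then cluster those with the unplaced domains. Repeat through K=6, 20, 64 and all neighbours, and use that classification for the course.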